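Two surface proteins, CD25 and CD127, together usually mark a conventional helper T cell in blood. In breast tumours, the same pair appears on regulatory-like cells, possibly in mid-conversion, whose clones are then booked to the wrong lineage. An identification rule can gather different cells in different tissues.

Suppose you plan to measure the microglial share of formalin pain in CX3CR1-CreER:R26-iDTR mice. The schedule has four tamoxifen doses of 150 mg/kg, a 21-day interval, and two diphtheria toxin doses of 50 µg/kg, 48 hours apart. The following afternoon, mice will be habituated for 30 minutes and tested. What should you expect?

This schedule applies one marker rule to every tissue at once, so any unrecognised carriers will have their function assigned to the intended cells. CX3CR1 is the equivalent of the blood rule, and dorsal root ganglion macrophages are the misbooked cells. Expect a smaller second phase that probably reflects both losses and may exaggerate the microglial share.

The 21-day interval does not spare these macrophages. You cannot gate them out as you would T cells, but you can use their faster recovery:

1. Count the last toxin dose as day 0.
2. Inject formalin and score on day 3, when ganglion macrophage numbers are restored and spinal microglia remain largely absent.
3. Stain the tested animals' cord and lumbar ganglia for Iba1, and paw skin for F4/80.
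4. Claim selectivity only if the cord alone is depleted among these tissues. A reduced second phase with a normal first is insufficient.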